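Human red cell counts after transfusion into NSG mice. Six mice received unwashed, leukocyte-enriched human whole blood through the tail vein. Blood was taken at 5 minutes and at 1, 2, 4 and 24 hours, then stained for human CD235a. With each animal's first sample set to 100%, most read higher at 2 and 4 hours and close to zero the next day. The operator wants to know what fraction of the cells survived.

Likely cause: The 5-minute sample lies in a trough. Human cells begin leaving the circulation almost immediately, and with this product some apparently return over 2–4 hours. Readings above 100% are therefore expected. No dip shows because it preceded the first bleed. Roughly a quarter to a half of the dose may already be missing by then, so treating that sample as complete recovery can overstate survival about twofold.

For the existing run, report raw frequencies and label the normalized curve "relative to 5 minutes". To obtain survival as a fraction of the dose, repeat it as follows.

1. Choose the product. If red cell quality is the question, switch to leukoreduced red cells, which should decline without rebound.
2. Give weight-matched mice about one billion cells in 200 µl each. Smaller doses disappear disproportionately fast.
3. Add about 20 µl of washed fluorescent mouse red cells, and measure the human-to-tracer ratio before injecting. Verify their fluorescence, since some GFP strains label only nucleated cells.
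4. Fix the first bleed at 2–3 minutes. If keeping whole blood, first locate the trough with a pilot sampled densely from 1 minute.
5. At every bleed, calculate recovery = (human-to-tracer ratio in blood) / (injected ratio). This is the essential correction, because its reference precedes any loss. Report it beside raw and normalized frequencies.
6. Inspect the tracer. If it holds steady while human cells rise, returning cells are more likely than sampling error.
7. Compare any fitted half-life with the observed 50% crossing, as linear fits can run long. Diamide-damaged cells serve as a positive control, clearing faster from about 4 hours.

Few human red cells at 24 hours is normal. The evidence for rebound is limited and its mechanism is inferred, so use your pilot to judge its size.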